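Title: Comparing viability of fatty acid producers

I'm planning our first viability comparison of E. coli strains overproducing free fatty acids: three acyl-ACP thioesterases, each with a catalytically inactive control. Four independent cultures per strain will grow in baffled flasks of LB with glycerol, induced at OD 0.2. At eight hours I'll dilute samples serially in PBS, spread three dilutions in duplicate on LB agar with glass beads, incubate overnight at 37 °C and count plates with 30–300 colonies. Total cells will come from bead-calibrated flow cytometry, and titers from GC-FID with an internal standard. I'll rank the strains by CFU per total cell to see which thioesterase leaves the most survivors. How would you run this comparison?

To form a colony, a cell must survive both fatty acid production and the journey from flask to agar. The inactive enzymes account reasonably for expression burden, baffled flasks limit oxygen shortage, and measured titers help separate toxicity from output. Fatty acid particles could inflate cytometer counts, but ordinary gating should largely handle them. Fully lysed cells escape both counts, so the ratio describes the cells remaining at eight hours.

Brief dilution in PBS and spreading on nonselective agar are fairly gentle. To be counted, though, a survivor must also grow into a visible colony before the plates are read. Is one night enough for a cell that has spent hours accumulating fatty acids in its membranes? Sublethal injury commonly lengthens the lag before division, and three thioesterases with different products need not cause equal lags. The morning count is therefore the number of survivors multiplied by an unknown, possibly strain-specific fraction that has already appeared. Slow recovery would be scored as death and could reorder the strains, however well the duplicates agree.

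Run the comparison with the overnight count treated as provisional. Keep every dilution at room temperature, wrapped against drying, and mark new colonies each day. Since the lags are unknown, set aside five days or more, and finish only once no strain has added colonies for two consecutive days. Base the ranking on those final counts divided by total cells.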